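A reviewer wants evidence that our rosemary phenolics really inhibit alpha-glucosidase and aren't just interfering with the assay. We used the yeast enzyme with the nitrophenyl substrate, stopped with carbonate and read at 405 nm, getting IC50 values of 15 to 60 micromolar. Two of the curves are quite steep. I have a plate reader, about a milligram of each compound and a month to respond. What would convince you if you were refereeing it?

I'd most want aggregation excluded, given the steep curves. These controls, in triplicate with acarbose alongside, would convince me:

1. Repeat the curves with 0.01% Triton X-100. Substantially weaker inhibition suggests aggregation.
2. Subtract enzyme-free blanks at every concentration, with matched timing, because phenolics turn yellow or brown in carbonate. Check nitrophenol recovery too.
3. Confirm the IC50 values kinetically at pH 6.8 without carbonate.
4. Vary enzyme concentration fivefold and preincubation from 0 to 30 minutes, keeping rates linear. Shifts suggest aggregation, tight binding or reactivity.

A milligram should cover this in 100 microlitre wells. Start with the steep pair and report Hill slopes. Any antidiabetic claim also needs mammalian enzyme, but avoid peroxidase-coupled glucose detection, which phenolics disrupt.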